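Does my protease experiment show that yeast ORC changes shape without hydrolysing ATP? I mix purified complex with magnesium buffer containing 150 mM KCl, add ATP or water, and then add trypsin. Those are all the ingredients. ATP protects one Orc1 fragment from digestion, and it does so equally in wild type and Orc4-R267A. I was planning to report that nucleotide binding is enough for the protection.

Go ahead and report that the protection does not require hydrolysis. R267A causes trouble when the readout depends on holding an origin at high salt and competitor levels, where it lacks ATP-stimulated DNA binding. Wild type with ATPγS is the better choice for that purpose. Your digests contain no DNA, so origin affinity never enters the measurement, and the mutant plainly responds to ATP.

Quantify the protected fragment relative to undigested input for each protein, with and without ATP, at matched digestion times. State that the conclusion concerns free ORC.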